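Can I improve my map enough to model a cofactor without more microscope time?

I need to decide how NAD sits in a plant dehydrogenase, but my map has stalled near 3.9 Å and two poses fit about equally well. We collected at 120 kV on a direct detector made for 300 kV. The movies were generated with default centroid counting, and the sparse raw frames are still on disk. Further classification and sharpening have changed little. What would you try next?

Rebuild the movies before fitting anything else. In your setup, a substantial minority of electrons produce large events. A weak tail, probably backscatter, pulls their centroids away from the entry point, and sharpening amplifies the resulting noise along with the signal. The brightest pixel is a better position for these events, and an evenly filled footprint is better still.

1. Gain-correct and threshold the raw frames, then join connected pixels into events.
2. Choose a size cutoff, starting at five pixels. That value and the ranking above come from a single detector model, so check both. Reconstruct each size separately with equal event counts and the same particles and alignments. Set the cutoff where the half-map Fourier shell correlation (FSC) deteriorates sharply.
3. Put events below the cutoff at their sub-pixel centroids.
4. For every remaining event, add 1/N to each of its N pixels. This is the key step, because it suppresses fine-scale noise from poorly located electrons. Extra weighting adds little.
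5. If your format only allows points, use brightest pixels for large events and flag them. Before adding their image to the small-event image, multiply its Fourier transform by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), measured at equal counts.
6. Using all events and your existing alignments, plot the new SNR divided by the old. Look for a ratio above one that rises towards Nyquist. Knife-edge measurements can be too unstable for this check.
7. Reprocess everything from motion correction onward. Cleaner images align better and may let you retain more particles.

Expect less than 0.2 Å of improvement with fixed alignments. Full reprocessing might bring up to about half an ångström for a small particle, although chromatic aberration can still cap the resolution. Then refit both NAD poses, and report the ambiguity if the density still supports both.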